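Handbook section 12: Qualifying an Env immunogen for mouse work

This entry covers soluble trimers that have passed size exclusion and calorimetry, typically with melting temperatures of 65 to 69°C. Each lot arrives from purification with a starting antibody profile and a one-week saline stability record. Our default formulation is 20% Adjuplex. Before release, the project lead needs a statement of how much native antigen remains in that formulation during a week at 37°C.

The usual approach is to discount the saline result modestly and expect gradual opening, which can predict substantial retention when nothing is detectable. Carbomer-lecithin adjuvants such as Adjuplex can abolish binding to thermostable unfixed trimers within three days, at the apex and CD4-binding site alike. Saponin complexes leave about half after a week.

1. Pilot the actual formulation at 37°C, sampling at 0, 2, 6, 12, 24, 48 and 72 hours. This matters most, because later sampling can miss the whole decline. Test late samples at the lowest practical dilution and expect background.
2. Measure PGT145 for quaternary structure, VRC01 for both monomer and trimer, and F105 for open forms. For the first two, calculate retention as 100 × response at time t / untreated starting response, within the linear range. Report F105 directly. Never normalize one conformational antibody to another, since shared loss cancels.
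3. Run native gels alongside. F105 can remain negative while the trimer band smears and vanishes, so it cannot establish integrity.
4. If decay is too fast, change adjuvant or cross-link. Start with 0.5 mg/mL protein and 5 mM glutaraldehyde for five minutes at room temperature, then quench with 50 mM glycine, pH 7.5. Remove open forms by antibody affinity and repurify by size exclusion. Titrate the fixative against the antibody panel, because it can reduce apex binding.
5. Repeat with fixed and unfixed protein together, extending to day seven. Fixed trimers can last the week even when they melt below an unfixed trimer that does not, so calorimetry is no substitute. Retained binding by fixed protein also argues against simple assay interference.

The mechanism is unknown and the evidence covers few trimers, so repeat the pilot for each antigen and adjuvant dose. Rapid loss in a tube does not prove that a formulation will fail as a vaccine.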